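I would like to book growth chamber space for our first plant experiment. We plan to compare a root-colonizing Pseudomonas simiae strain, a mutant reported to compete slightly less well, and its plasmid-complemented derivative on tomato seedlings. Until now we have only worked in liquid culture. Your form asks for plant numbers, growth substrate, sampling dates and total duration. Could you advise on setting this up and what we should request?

I'd request ten weeks and space for 100 seedlings at a time, covering a 30-plant pilot and two independent runs. Ask for 24°C and 16-hour days.

Grow surface-sterilized, pregerminated seeds individually in closed boxes of autoclaved sand with half-strength Hoagland solution. Potting mix is more realistic but noisier. Inoculate week-old seedlings with 1 mL at 10^6 CFU/mL, and harvest 3, 7 and 14 days later.

Small defects show best in competition, so mix marked wild type 1:1 with the mutant, the complemented strain or unmarked wild type, using empty vector in all uncomplemented strains. Ten plants per mix per harvest makes 90, plus spares.

Plate each inoculum for its starting ratio, and use the pilot to adjust replication and check plasmid retention without antibiotics. Also check that your last harvest falls well after counts level off, since plasmid rescue can lag behind the defect in leaves and might on roots too.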